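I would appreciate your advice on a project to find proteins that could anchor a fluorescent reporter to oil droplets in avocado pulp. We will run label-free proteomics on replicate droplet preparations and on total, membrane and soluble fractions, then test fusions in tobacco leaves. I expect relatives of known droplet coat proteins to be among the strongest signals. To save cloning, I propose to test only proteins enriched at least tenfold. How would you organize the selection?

I would give abundance its own route onto your list. The major droplet protein of Lobosphaera incisa is abundant but essentially unenriched, and its fusion nevertheless targets droplets in tobacco pollen tubes. My own suspicion is that contaminants dilute it in the droplet fraction while stray droplets raise it in the controls. Your rule would discard an avocado protein with that pattern.

Begin by checking that other expected droplet proteins are enriched and that plastid and cytosolic markers are depleted. Start over if none of them separates. If just a coat relative sits near one, keep the preparation and leave its ratio out of any threshold.

From proteins identified by at least two peptides and present in every droplet replicate, take your tenfold hits plus the top 10% by length-normalized abundance. I would initially spend most constructs on abundant proteins that are enriched or coat-like, and a few on abundance alone. Compare each fusion with a neutral lipid stain, and confirm the best in avocado, where targeting may differ.

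Clone the abundant coat relatives in the first batch, enriched or not.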